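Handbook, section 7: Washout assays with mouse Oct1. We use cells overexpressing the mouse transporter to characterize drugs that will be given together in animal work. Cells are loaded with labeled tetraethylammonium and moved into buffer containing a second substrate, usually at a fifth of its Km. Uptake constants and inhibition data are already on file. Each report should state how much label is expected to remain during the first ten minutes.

Uptake data do not describe a transporter's inner face. An added substrate can slow export, possibly from inside, roughly doubling retention within two minutes even well below its Km.

1. Keep compounds with low occupancy or no uptake inhibition, because neither implies a small efflux effect.
2. Compare washout with and without the compound at 0, 0.5, 2, 5 and 10 minutes, because gaps can open early.
3. Include empty-vector cells to check transporter dependence.
4. Report measured treated-to-buffer ratios, because the twofold figure rests on one OCT1 pair and may not transfer.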